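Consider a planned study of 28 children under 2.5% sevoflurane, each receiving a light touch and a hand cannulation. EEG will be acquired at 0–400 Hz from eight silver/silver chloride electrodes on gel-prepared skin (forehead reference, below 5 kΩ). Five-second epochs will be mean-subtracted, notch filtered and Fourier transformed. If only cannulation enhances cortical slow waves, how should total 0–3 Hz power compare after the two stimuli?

Since you are recording down to DC, your 0–3 Hz band will include slow electrode and skin potentials as well as cortical activity. Mean subtraction removes a constant offset but leaves drift within the epoch. Ordinary drift should be similar after both stimuli, whereas a sweat response or movement provoked only by the needle would not cancel.

To mislead you, that artefact would have to rival the slow waves of sevoflurane anaesthesia, which in children are large, roughly tens to hundreds of microvolts. That seems unlikely here. Sevoflurane strongly suppresses sympathetic skin responses, preparing the skin to below 5 kΩ largely shunts the epidermal potential, and gelled silver/silver chloride electrodes are stable at low frequencies. The forehead reference could spread an artefact to every channel, but it has the same protections. Reflex hand withdrawal is possible, although it is far from the electrodes, and movement reaching the head should be conspicuous in the raw traces.

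I would therefore expect total 0–3 Hz power to be higher after cannulation than after touch, with touch staying near its prestimulus baseline. The increase will sit on top of substantial anaesthetic delta activity, so compare each stimulus with its own preceding baseline. Seeing the increase persist at 1–3 Hz, as waves rather than a single slow ramp, would be an easy confirmation, but the planned comparison should reflect the cortical effect.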